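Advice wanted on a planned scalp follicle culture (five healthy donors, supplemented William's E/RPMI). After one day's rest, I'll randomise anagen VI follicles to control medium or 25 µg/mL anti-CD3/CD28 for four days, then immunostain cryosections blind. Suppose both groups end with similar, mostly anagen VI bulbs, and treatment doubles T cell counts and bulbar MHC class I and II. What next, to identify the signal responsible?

Before chasing a mediator, I would ask what else the treatment does to these follicles. Four days of T cell activation could injure bulbs or induce catagen, which itself changes MHC expression. To explain a doubling, though, that would need an appreciable shift in stage or condition, and your groups end with similar, mostly anagen VI bulbs. Dissection injury, culture plastic and medium are shared, and any hydrocortisone in the supplement would tend to dampen the response.

The antibody preparation also brings Fc regions, buffer and possibly preservative or endotoxin. Preservative toxicity fits poorly with healthy bulbs and more T cells, while ordinary activation readily explains both findings. A matched, azide-free, low-endotoxin isotype control in the next experiment will cover this. Retained mouse antibody could also bind an anti-mouse secondary during staining, but it should mark scattered T cells, so it is unlikely to double staining across the bulb epithelium.

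I would therefore read this as activation of resident T cells weakening bulbar immune privilege. Interferon gamma is the leading candidate, because it induces both class I and, through CIITA, class II. Measure it in saved supernatants alongside TNF, and stain for epithelial phospho-STAT1. Then repeat the culture within each donor using control medium, isotype, stimulation plus control IgG, and stimulation plus neutralising anti-interferon gamma or a receptor-blocking antibody, added just before stimulation and at every medium change. Include interferon gamma alone, with and without the blocker, to test sufficiency and confirm that blockade reaches the bulb. A JAK inhibitor offers only supporting evidence, since it also suppresses T cell expansion. I expect epithelial MHC to fall towards control levels while T cell counts stay raised, which would identify interferon gamma as the signal. If induction persists despite effective blockade, test TNF and type I interferons next.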